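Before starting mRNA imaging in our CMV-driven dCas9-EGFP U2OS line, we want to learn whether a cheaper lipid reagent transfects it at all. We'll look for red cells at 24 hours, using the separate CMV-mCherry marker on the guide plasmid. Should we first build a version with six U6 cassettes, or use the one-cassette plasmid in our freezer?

You would be pairing a heavily expressed protein with a modest source of its partner, an arrangement in which unpartnered copies can swamp the informative ones. With one cassette, this line may show no cytoplasmic mRNA labeling, probably because guide is limiting.

That may well happen in your dishes, but it can mislead you only if you interpret the green signal. You are scoring mCherry, which has its own promoter and fluoresces whether or not dCas9 is loaded.

Use the plasmid in the freezer. Transfect according to the supplier's directions, include an untransfected well to set the red background, and count the positive cells next day.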